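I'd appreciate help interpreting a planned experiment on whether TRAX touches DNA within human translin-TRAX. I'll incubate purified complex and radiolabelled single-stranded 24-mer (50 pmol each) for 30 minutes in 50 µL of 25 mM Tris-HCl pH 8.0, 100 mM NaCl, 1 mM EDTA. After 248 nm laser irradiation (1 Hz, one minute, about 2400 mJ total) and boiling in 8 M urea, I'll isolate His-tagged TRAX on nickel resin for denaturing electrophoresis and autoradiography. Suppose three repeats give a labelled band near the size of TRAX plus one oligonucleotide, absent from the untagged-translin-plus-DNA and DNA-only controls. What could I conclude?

The autoradiograph detects labelled DNA that survives denaturation attached to something retained on nickel resin. The question is whether anything other than a TRAX–DNA contact could put that label at the expected size.

One possibility is that intense ultraviolet light joins DNA to any protein nearby. Crosslinking at 248 nm proceeds mainly through short-lived excited or ionised bases, which must be essentially touching an amino acid to react. Both partners are at only 1 µM, so a random encounter within a nanosecond-to-microsecond lifetime is rare compared with reaction in an existing complex. The total dose is substantial, and longer-lived photoproducts could contribute some background, but they are unlikely to explain a clear band. A similarly tagged non-binding protein would measure that background directly.

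The more relevant alternative is that translin, which binds DNA itself, carries the label through the purification. Boiling in 8 M urea should separate the subunits, and the translin-only control tests whether its adduct sticks to the resin. Size provides a further distinction. Translin plus one oligonucleotide should be roughly 34 kDa, against a little over 40 kDa for tagged TRAX plus one, while a covalent species containing both proteins would be much larger. If TRAX never approached the DNA, the label should leave with translin in the flow-through, with little or none at the TRAX adduct position.

The proposed result would therefore support the conclusion that TRAX directly contacts single-stranded DNA within the translin–TRAX complex under these conditions. It would not show that TRAX binds DNA alone, identify the contacting residues, or establish how much of the affinity TRAX supplies, since crosslinking yield also depends on local photochemistry.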